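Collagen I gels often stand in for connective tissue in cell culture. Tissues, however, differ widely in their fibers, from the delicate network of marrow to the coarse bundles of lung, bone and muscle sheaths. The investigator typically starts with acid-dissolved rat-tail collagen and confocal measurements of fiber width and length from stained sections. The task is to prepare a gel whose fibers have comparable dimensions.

Crowd the collagen with polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO), choosing 8 kDa when long, thick bundles are required. Gelation at 4 °C, the traditional remedy, enlarges fibers less. With occupancy fixed, fibers shrink as the polymer grows, perhaps because viscosity impedes assembly. Thus 35–300 kDa suits intermediate targets, 1000 kDa suits kidney-like microfibers, and uncrowded collagen, the finest, suits marrow.

The final PEG concentration in mg/mL equals FVO × M / (2.52 × R³), with FVO as a fraction, M in g/mol and hydrodynamic radius R in nm. For 8 kDa, assuming 2.5 nm gives approximately 200 mg/mL, an estimate that should be bracketed.

Prepare PEG in PBS at twice that strength and add one volume to one volume of collagen (2.25 mg/mL, pH 7.5). Incubate for one hour at 37 °C, then wash twice in PBS.

These trends derive from one laboratory and may not hold for lower occupancy or other crowders. Verify each formulation by confocal reflectance, analyzing gel and tissue identically. Measure stiffness also, since bundling raises it severalfold.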